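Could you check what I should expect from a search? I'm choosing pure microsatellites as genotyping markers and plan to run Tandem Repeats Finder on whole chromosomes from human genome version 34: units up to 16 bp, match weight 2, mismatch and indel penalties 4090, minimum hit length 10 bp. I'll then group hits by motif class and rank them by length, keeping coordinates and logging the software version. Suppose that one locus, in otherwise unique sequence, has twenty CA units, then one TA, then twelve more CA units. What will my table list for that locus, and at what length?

The thing I would check is whether Tandem Repeats Finder could bridge the TA and hand you one long, interrupted repeat. It is designed to tolerate imperfections, and with a usual mismatch penalty of around 7 it would report the whole 66 bp as one CA tract, which would inflate its place in your ranking.

Your penalties rule that out here. The first twenty units score 40 × 2 = 80. Extending through the T would gain only 50 points from the remaining 25 matching bases, at a cost of 4090, and treating the T as an indel is no cheaper. For bridging to pay, there would have to be more than about 2,000 perfectly matching bases on each side of the interruption. Your locus is nowhere near that, so the local alignment stops at the T, and the two sides qualify separately.

There is a small point about boundaries. Only the T breaks the pattern, and the program counts partial units, so the A of the TA belongs to the second run. That run reads A followed by twelve CA units and may be labelled AC, which your motif grouping should put in the same class as CA. Both runs comfortably exceed your 10 bp minimum, which you set as a minimum score of 20 at this match weight.

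Your table should list two separate pure repeats in the CA/AC class, one of 40 bp (20 copies, score 80) and one of 25 bp (12.5 copies, score 50), separated by the single T. Either could be slightly longer if the adjoining flank happens to continue the alternation. There will be no 66 bp CA entry. When you design primers, your coordinates will show that the two runs sit in one amplicon and so make a single marker.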